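A fungal geneticist would naturally assume that a strain with a switchable gene is normal until the gene is switched off. Yet it can already be defective, despite normal growth and transcript levels, possibly because native regulation is lost. Comparing on with off then captures only part of the gene's role.

A nematode researcher may put similar trust in mirror-image glucose, which the animals cannot metabolise. It can nevertheless reproduce a response to ordinary glucose, so that a real sugar effect gets dismissed as osmotic. Both controls have good credentials, and both have already travelled some way towards the treatment's outcome. That brings me to your project.

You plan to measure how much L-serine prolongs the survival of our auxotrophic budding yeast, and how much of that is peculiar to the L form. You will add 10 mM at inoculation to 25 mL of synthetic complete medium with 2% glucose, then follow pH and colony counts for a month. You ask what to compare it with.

You may be tempted by D-serine alone. It cannot rescue a mutant that needs serine, and at your dose it leaves pH unchanged. But like the fungus's healthy growth and the sugar's resistance to metabolism, those assurances concern something other than your readout. Any survival benefit in the control would be subtracted, and you would undervalue L-serine.

There is such a benefit, although its mechanism is unknown. It is absent at 5 mM, present at 10 mM and roughly level up to 30 mM, while L-serine's larger benefit keeps growing.

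Please run untreated flasks alongside both isomers at 5, 10 and 30 mM, at least in triplicate. For each dose, take the total benefit from L minus untreated, the control's activity from D minus untreated, and the stereospecific advantage from L minus D.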